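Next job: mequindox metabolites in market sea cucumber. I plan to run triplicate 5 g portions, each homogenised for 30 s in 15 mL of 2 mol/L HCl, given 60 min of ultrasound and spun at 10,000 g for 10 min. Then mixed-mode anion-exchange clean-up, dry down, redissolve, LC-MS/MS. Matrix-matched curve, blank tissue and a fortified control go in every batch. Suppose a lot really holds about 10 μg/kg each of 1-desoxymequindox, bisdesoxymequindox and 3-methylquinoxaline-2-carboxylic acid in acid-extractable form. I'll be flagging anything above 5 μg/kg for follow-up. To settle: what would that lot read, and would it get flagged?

Your margin is twofold, so you would need to lose half of an analyte, uncorrected, to miss it. One possibility is that extraction hasn't levelled off after 60 minutes, which a fortified control could conceal because spikes come out more easily than incurred residues. But these are small molecules, already acid-extractable, diffusing out of homogenised tissue. That should take minutes to tens of minutes, so a shortfall near 50% is unlikely.

The clean-up also deserves a thought, because only the carboxylic acid can bind by anion exchange, and only once it is deprotonated. The two desoxy metabolites depend on the sorbent's reversed-phase retention, so a discarded methanol wash could take them with it. With loading and elution suited to all three, this is manageable, and your fortified control would show such a loss immediately. The matrix-matched curve deals with ion suppression.

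I would expect roughly 8 to 10 μg/kg for each metabolite, or close to 10 if you correct for recovery or take your calibrants through the extraction. All three should clear 5 μg/kg comfortably, and the lot would be flagged.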